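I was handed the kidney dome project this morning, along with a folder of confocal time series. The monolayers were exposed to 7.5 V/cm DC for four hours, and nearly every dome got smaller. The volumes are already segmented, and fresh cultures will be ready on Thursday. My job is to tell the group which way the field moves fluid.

The natural first move is to average the curves and report outward flow. But the field also sets the monolayer crawling, which may breach the rims and hide filling. I need that movement stopped. I'll titrate LY294002 around 25 µM for partial PI3K inhibition, avoiding the excess that reverses migration. Then I'll measure motion around each dome, keep those within a sham-based cutoff chosen blind to volume, and compare them with drug-treated shams. I expect inflation, though with evidence from only one line and one inhibitor, I'll claim direction alone.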